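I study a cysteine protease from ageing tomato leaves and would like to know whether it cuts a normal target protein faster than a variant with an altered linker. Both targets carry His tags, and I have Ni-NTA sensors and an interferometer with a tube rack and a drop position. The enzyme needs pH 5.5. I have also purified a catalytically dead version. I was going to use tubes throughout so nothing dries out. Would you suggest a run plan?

Your signal will fall whenever protein leaves the sensor, whether the enzyme cuts it or the acid-weakened tag lets go. In a 250 µL tube, tag release can cost a few percent per minute, enough to make an uncut variant look like a slow substrate. In a 4 µL drop that net loss all but disappears, probably because released protein rebinds.

Use one buffer throughout. After a tube baseline, load each target to saturation and to comparable levels. Remove excess protein with a one-minute tube wash, during which some decline is normal. Next, and most importantly, move to a fresh buffer drop for half a minute. This gives a level baseline and keeps the vessel-change shift out of your fit. Replace the drop with protease and calculate −Δsignal/Δtime from roughly seconds 2 to 10, less any drop blank rate.

Evaporation is manageable if drops last under about five minutes. Because experience with this approach covers few substrates and buffers, run your dead enzyme against both targets for the full measurement time. If those traces keep falling, use another capture chemistry.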